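If you studied mitochondrial damage, you would naturally take cytochrome c in the cytosol as a tally of what the mitochondria had lost. But microglia, the brain's immune cells, probably ship some of it out in vesicles. A line that loses more and exports more can look like the healthier one.

Now picture counting macrophages in a mouse's abdomen, days after provoking inflammation. A normal count suggests normal movement. Yet cells that move badly can reach the same total, possibly because fewer come and fewer go. Both investigators have counted the occupants of a room with two doors.

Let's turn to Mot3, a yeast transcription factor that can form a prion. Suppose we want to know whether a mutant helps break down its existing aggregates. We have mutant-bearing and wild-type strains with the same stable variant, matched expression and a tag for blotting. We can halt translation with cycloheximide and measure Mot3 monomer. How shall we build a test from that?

Our room is the monomer pool. Protein comes in from aggregates and goes out by joining their ends, and cycloheximide shuts neither door. With the better-studied Sup35 prion, weak variants lose soluble protein throughout a chase, and enhanced disassembly may appear only as the absence of that loss. We should suspect that insisting on a rise would hide an active Mot3 mutant too.

We can't borrow Sup35's baseline, so we first follow wild-type Mot3, checking total protein in case it is being degraded. Then we sample at least five cultures per strain and split them, giving one half cycloheximide and the other cycloheximide plus 3 mM guanidine hydrochloride. That inhibits the disaggregase Hsp104, and we verify that it leaves Mot3 polymers larger. For each half, we divide final monomer by initial monomer. If wild type falls, its ratio replaces 1 as our yardstick. We infer extra release only if the mutant significantly beats that yardstick and guanidine significantly lowers its ratio, making it fall once more.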